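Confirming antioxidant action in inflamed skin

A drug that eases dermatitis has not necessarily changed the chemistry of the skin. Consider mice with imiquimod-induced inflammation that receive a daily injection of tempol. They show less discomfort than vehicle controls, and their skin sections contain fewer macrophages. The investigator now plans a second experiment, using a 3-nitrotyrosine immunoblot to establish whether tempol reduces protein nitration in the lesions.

Skin for this purpose should be excised and snap-frozen about 30 minutes after an injection, with vehicle controls timed identically. Although nitrated protein is often treated as a record of accumulated damage, tempol lowers the signal only temporarily. By 24 hours it has returned to the diseased level, so a routine next-day harvest can miss the entire effect in animals that clearly benefit. Verify that disease raises the signal above that of healthy skin, then compare tempol with vehicle. Thirty minutes rests on limited evidence, and locating the peak requires additional sampling times.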